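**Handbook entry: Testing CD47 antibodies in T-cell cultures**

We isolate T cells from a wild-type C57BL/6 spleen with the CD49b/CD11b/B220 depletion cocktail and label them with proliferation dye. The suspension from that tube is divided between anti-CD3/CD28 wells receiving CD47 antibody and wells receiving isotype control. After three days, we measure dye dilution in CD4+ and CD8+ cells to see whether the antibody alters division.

Unequal carryover of immature NK cells matters when preparations come from animals with different NK development, such as CD47 knockouts and controls. Here both arms come from one tube and start with the same mixture, so follow the ordinary procedure.

1. Run the routine purity check once per preparation, because it describes both arms.
2. Mix and plate equal live counts, because these deliver equal T-cell numbers.
3. Include unstimulated wells, because they mark the undivided peak.
4. Repeat with several mice and compare arms within each, because the samples are paired.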